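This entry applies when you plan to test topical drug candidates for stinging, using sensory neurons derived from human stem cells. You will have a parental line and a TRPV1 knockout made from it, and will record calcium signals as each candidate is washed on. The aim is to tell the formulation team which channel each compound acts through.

Knockout signals reflect both the missing channel and any changes in those remaining. Unsensitized mouse sensory cultures lacking TRPV1 lose nearly all TRPA1 responses to the nitric oxide donor SNAP, though acute blockade spares most. For human cells, start here.

1. Include parental cells given 1 µM BCTC three minutes early, to block TRPV1 acutely.
2. Compare amplitudes and responder counts for every candidate, since outcomes vary across labs and agonists.
3. Don't rely on mustard oil, because it misses the mouse deficit.
4. Credit TRPV1 only where drug and deletion agree, since deletion alone can overstate its role.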